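Does a pale stain mean that there is nothing to stain? Botanists detect lignin with phloroglucinol, which mainly colours one of its building blocks. A mutant anther can barely stain yet retain lignin's natural fluorescence, probably because the composition has changed. With a selective detector, alteration can pass for absence.

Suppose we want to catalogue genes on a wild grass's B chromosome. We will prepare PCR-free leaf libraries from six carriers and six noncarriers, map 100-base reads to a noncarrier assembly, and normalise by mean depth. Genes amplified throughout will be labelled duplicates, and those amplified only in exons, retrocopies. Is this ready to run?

Here too we would infer that something is gone from a method that responds to only one form of it. Alignment is our stain, and similarity to the assembly is the building block it needs. Introns that have drifted far enough would stay blank, making whole genes look intronless. The examples come from fishes, so in grasses this is a suspicion to test.

Revise the labelling rule, because exon-only excess does not prove a retrocopy. Compare carrier and noncarrier long reads with a genomic aligner, where complete old copies should show amplified introns crowded with variants. Standard settings can overlook true retrocopies, however. Give the candidate reads, clipped and unmapped ones included, a separate splice-aware alignment, and reserve the label "retrocopy" for genes whose genomic reads run straight from exon to exon.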